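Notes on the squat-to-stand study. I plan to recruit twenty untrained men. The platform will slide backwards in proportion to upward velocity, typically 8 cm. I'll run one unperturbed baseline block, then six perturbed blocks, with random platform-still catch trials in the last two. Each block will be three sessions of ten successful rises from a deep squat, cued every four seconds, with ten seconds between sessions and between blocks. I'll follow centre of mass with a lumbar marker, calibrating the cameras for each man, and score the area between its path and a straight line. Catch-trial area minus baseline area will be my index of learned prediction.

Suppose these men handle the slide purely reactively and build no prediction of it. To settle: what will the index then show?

If the men predict nothing, a catch trial is just an ordinary rise on a still platform. The index should then be zero, provided an ordinary rise late in the experiment matches one at the start, so I need to work out what happens in between.

Seven blocks of thirty make 210 deep squats, plus failed attempts. Each session takes forty seconds with ten seconds of rest, so everything fits into about seventeen minutes. Baseline covers rises 1–30, while catch trials fall around rises 151–210. Lifting a 75 kg man's centre of mass by roughly half a metre takes about 370 J, or 90 W at this pace. Allowing for muscle efficiency and the descents, I estimate a metabolic cost of roughly 500 W, concentrated in the thighs and hips. Phosphocreatine takes around thirty seconds to recover halfway, so ten-second breaks restore little. Untrained men should be substantially fatigued before the first catch trial.

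Would that alter the path enough to matter? As the quadriceps tire, people tend to raise the hips earlier and lean further forward. A lumbar marker registers that directly, even if the true centre of mass changes less. An average shift of just 1–2 cm over a 50 cm rise gives roughly 50–100 cm². Anticipating an 8 cm slide would plausibly shift the path by a few centimetres too, so the two effects are comparable. Randomising catch trials doesn't separate them, because all come late, and averaging won't remove a drift that the men share.

I therefore expect the index to depart from zero even without prediction, mainly through fatigue, and it could pass for learning. It would probably be positive for unsigned area, although the sign depends on the original path and the scoring. I would add rests of a few minutes between blocks and run a group through the identical schedule with the platform always still. Only a change beyond that group's late-minus-baseline drift should count towards learned prediction.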